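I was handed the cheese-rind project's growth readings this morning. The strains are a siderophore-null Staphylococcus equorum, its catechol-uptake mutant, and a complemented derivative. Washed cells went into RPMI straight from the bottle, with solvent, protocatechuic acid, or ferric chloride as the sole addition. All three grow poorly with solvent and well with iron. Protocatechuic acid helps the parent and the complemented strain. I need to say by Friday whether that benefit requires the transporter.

My first question is whether I can trust the solvent wells as a baseline. I would hesitate if the medium contained casamino acids, since that hydrolysate can bring in catechol-like iron carriers. A parent that makes no siderophore can then grow unaided while its uptake mutant starves. These cultures were in RPMI alone, however, so there was no hydrolysate to bring anything in. I can use the controls as they are.

I will subtract the matching cell-free blanks, then take OD with protocatechuic acid minus OD with solvent for each strain. I will do that separately for each independent culture so that I can plot the spread alongside the mean.

The ferric chloride wells already tell me that the mutant grows when iron is plentiful. If its gain is clearly smaller than the parent's, and complementation brings the gain back, I will write that the benefit depends on the transporter under these conditions. I have no reason to reformulate the medium, so I can start the figure today.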